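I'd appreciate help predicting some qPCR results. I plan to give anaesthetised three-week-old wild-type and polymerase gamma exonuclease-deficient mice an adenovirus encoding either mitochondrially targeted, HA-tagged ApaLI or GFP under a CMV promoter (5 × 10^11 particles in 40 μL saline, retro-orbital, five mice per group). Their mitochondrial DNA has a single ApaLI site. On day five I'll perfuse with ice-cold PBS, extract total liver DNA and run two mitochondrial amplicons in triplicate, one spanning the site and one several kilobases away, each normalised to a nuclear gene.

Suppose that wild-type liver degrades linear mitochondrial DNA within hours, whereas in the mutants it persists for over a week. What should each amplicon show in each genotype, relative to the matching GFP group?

In wild-type liver, both amplicons should fall by similar amounts relative to GFP controls. In mutants, the site-spanning amplicon should fall while the distant one stays near control levels.

Cutting immediately destroys the spanning template, whereas the distant template disappears only when the linear molecule is degraded. By day five, that will have happened in wild types but largely not in mutants.

Poor liver delivery could hide this pattern, but retro-orbital injection enters the venous circulation, and adenovirus at this dose transduces hepatocytes efficiently, expressing within a day or two. The depth of the falls will depend on the fraction cut and on replenishment from intact genomes.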